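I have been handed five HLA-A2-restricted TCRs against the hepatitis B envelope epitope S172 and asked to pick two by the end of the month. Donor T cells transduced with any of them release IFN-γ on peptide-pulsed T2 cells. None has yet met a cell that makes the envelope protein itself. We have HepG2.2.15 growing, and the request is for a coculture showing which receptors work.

If I use only HepG2.2.15, I could throw away all five for nothing. An S172 TCR can miss that line yet recognize infected HepaRG. Scarce envelope plus modest avidity may explain this, though cell background could matter too, so my first plate should vary both. I will add envelope-rich HepG2-SML and HLA-A2-expressing HeLa transfected with S, plus antigen-negative counterparts. A failure counts only on a target where some S172 TCR responds antigen-specifically. If everything stays silent, I will raise expression and change background before blaming the receptors.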